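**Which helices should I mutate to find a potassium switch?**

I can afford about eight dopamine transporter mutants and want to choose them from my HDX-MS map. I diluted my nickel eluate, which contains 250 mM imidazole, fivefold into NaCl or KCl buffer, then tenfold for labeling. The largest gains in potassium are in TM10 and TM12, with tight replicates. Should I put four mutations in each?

**Best answer:** Validate the map before ordering. Imidazole can boost exchange in only one ion state, so identical carryover may not subtract out. Those helices are susceptible in the serotonin transporter in K+, although that proves nothing about yours.

Dialyze into each buffer, keeping detergent and lipids fixed, and recheck binding. Measure both ions with and without pH-matched imidazole, using 50 mM during equilibration and 5 mM during labeling. Choose mutation sites where the K+ minus Na+ difference exceeds replicate error without imidazole. Drop those whose signal appears only with add-back.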